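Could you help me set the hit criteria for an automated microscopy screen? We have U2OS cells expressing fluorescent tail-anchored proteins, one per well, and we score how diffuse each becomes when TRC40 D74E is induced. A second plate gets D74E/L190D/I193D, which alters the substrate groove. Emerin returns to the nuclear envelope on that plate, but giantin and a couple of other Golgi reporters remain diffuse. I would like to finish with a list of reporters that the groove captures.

Do not make rescue on the second plate a requirement for a hit. The aspartates put a negative patch in the groove, which may accommodate some anchors while rejecting ordinary ones. Giantin, golgin-84 and CASP have a central transmembrane histidine and tend to stay bound to this mutant. Under the microscope, a client that is still held looks just like a nonspecific failure to rescue.

1. Annotate every anchor before scoring. Flag central histidines as likely to stay diffuse. Note mean Kyte–Doolittle hydropathy separately, since about 2.05 or higher generally favors trapping. Do not predict rescue from whether a protein has another route to the membrane, as that says little about how it binds.

2. Add a D74E/L190K/I193K plate, plus empty vector and wild type. Reversing the charge is the most informative change you can make.

3. Compare diffuse signal with D74E in cells expressing similar amounts of bait. Allow for partial rescue and for stronger trapping. Use digitonin washout to check that the diffuse pool is cytosolic.

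4. Read the plates together. Rescue by aspartates supports ordinary groove binding. Rescue by lysines alone suggests groove binding that is sensitive to charge. No rescue by either raises the possibility of another binding mode, such as chaperoning.

5. Verify those calls by immunoprecipitation from ultracentrifuged cytosol, with no detergent or crosslinker. Blot, divide reporter signal by bait signal, and express each result relative to D74E.

6. If you also want to know which reporters need the pathway, deplete TRC40 and WRB together and measure their levels. Trapping without a decrease points to backup routes.

Treat the histidine as a flag whose cause is unproven. The evidence covers only a few related golgins with overexpressed bait, and lysines do not release all of them. Your reporters make the check easy: substitute the histidine and ask whether the aspartate plate now shows rescue.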